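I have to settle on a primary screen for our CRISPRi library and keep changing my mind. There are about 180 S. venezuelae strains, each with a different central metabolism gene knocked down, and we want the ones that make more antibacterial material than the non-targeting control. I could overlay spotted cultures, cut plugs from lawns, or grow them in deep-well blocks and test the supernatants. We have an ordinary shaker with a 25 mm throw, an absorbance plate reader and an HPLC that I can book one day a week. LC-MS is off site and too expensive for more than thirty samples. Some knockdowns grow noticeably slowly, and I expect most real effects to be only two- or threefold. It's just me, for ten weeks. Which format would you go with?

I'd use deep-well cultures and test the supernatants. S. venezuelae grows in a dispersed form, so you can correct for biomass, and a dilution series can resolve twofold changes. Zone sizes respond only weakly to concentration, and both agar formats confound production with growth.

Use 24-square-well blocks with 2.5 to 3 mL per well, breathable seals and some humidity, at 30°C and 250 rpm. They aerate better than 96-well blocks on your shaker. Inoculate from precultures to an OD600 of about 0.05, giving slow strains a head start. With three non-targeting controls and a blank per block, the library fits in nine blocks.

Sample twice, at roughly 48 and 96 hours, and record OD. Test six twofold dilutions of each supernatant against Micrococcus luteus or Bacillus subtilis, and interpolate the dilution giving 50% inhibition. Rank against each block's controls, both per volume and per OD, since normalising alone flatters sick strains. Leave selection antibiotics out of the production cultures, and check that any inducer doesn't inhibit the indicator.

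Spend the first two weeks on a pilot, confirming that the control gives measurable activity and that you can distinguish full-strength from half-strength supernatant. This is the main risk, because wild-type S. venezuelae often makes very little chloramphenicol. Try two or three media, and concentrate by ethyl acetate extraction if necessary. Plugs are the fallback if activity appears only on agar. There, a dense lawn may starve the control into producing and hide knockdowns that mimic starvation. This doesn't hold everywhere, so try the control at 10³, 10⁴ and 10⁵ spores per plate and choose a density giving small, reproducible zones.

Use weeks three to six for two independent passes, then retest the best twenty in triplicate flasks with HPLC. Save LC-MS for the final few and the control, and use the remaining time to confirm them with a second guide.

If the pilot shows that chloramphenicol explains all the activity and your HPLC has an autosampler, consider reading the same cultures directly at about 278 nm. A ten-minute method covers one time point for the library in two long booking days, with better precision.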